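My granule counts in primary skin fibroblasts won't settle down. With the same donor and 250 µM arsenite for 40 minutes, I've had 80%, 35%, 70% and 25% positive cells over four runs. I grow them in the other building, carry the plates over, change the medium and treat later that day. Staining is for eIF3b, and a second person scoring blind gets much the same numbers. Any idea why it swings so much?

My first suspect is the variable recovery time after the trip and medium change. Cooling, CO2 loss and fresh serum all alter translation and stress signaling, and 250 µM for 40 minutes may sit on the steep part of your dose response, where small differences produce big swings. Move the plates at least a day ahead, feed with warm medium at a fixed time the evening before, and add arsenite without another change.

Next comes the state of the culture, since dense or senescent fibroblasts can respond quite differently from growing ones. Seed a counted number 48 hours ahead, aim for about 70% confluence, and stay within two or three passages. Your notes may already show whether the low runs were denser or treated after a different interval.

Dosing is the third possibility. Use single-use aliquots from one stock, and make a master mix to avoid pipetting tiny volumes.

To separate these, split one flask into plates carried over the day before or that morning. On each, compare two densities and feeding one, four or about 18 hours before treatment, using the same arsenite mix. Include 500 µM for an hour, which should give granules in nearly every cell. If even that varies, co-stain for G3BP1, since weak eIF3b staining would mislead both scorers alike. If you just need dependable granules, adopt the stronger treatment.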